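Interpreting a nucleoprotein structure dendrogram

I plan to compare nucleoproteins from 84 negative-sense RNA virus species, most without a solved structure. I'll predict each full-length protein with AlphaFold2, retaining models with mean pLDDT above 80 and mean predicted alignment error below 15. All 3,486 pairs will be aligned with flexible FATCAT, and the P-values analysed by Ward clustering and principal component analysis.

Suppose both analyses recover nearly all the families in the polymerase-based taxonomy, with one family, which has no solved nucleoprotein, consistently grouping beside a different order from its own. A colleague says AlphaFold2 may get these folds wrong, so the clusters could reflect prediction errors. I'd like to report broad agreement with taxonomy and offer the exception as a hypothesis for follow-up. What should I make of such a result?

You can report it as you propose: the predicted structures broadly agree with taxonomy, and the exceptional family is a hypothesis for follow-up.

For prediction error to explain the overall pattern, many models would have to be wrong despite passing both confidence filters, and wrong in ways that reproduce a classification built from a different protein. Scattered misfolding would tend to blur families apart rather than recover nearly all of them. AlphaFold2 does draw on alignments of related sequences, so relatives can share errors, but high local confidence together with acceptable alignment error makes widespread wrong folds unlikely. Flexible FATCAT also tolerates misplaced domain orientations, a common weakness in otherwise good models.

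A shared error is more conceivable for a single family with no solved structure, and agreement between clustering and principal components does not exclude it, since both use the same P-values. Calling that placement a hypothesis already allows for this. State that it rests on predicted models, give their confidence scores, and identify an experimental nucleoprotein structure from that family as the direct test.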